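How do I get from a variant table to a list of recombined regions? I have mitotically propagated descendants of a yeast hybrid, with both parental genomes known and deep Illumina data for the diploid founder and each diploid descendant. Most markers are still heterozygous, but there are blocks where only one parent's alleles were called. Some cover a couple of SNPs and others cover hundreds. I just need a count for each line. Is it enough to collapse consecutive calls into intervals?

Nearby SNPs are read by the same DNA fragments, so their genotyping errors are not independent. A block of two or three can therefore look homozygous in a diploid that still has both alleles, even at around 70x with careful alignment. Collapsing everything would count those blocks alongside the real ones.

Start with sites heterozygous in the founder and callable throughout. Build same-parent runs, check coverage for copy loss, and retain those containing at least ten SNPs before any merging. Treat the remainder as unconfirmed and leave them uncounted unless spores or Sanger sequencing back them up.

Then test that minimum, since it comes from limited experience and may shift with your caller and marker density. Dissect tetrads from a few of these descendants and sequence all four haploids of each. A true block gives 4:0, while a false one gives 2:2 or sometimes 3:1. Sort tested blocks by SNP number, work out the failing fraction, and set your minimum where failures stop and remain absent. Apply it to all similarly sequenced lines, and describe the counts as conservative.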